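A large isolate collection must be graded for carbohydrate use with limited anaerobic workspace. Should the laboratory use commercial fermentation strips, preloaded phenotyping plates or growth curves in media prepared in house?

I would use media prepared in house in 96-well plates, grading the whole collection by endpoint OD and saving full growth curves for a subset. This is cheap per isolate, and the plates can incubate in anaerobic jars or boxes, leaving the chamber free for inoculation.

1. Choose a base that gives little growth without sugar, such as carbohydrate-free MRS with 0.05% cysteine for bifidobacteria and lactobacilli, or YCFA for fastidious gut anaerobes. Pilot it on about ten varied isolates.
2. Add filter-sterilised carbohydrates at 0.5 to 1% in 200 µL per well. Include glucose or lactose and no-sugar controls for every isolate, uninoculated blanks for every substrate, and a reference strain in each run.
3. Reduce the plates overnight, then inoculate washed cells to an OD600 of about 0.05. Run duplicates on two separate days.
4. Incubate with gas-generating sachets and an oxygen indicator, usually at 37 °C. Resuspend and read at 24 and 48 hours, using a separate plate for each time if reading in air. Allow 72 hours for polysaccharides.
5. Subtract the no-sugar reading and express growth relative to the isolate's positive control. Reasonable starting grades are negative below 20%, weak at 20 to 60% and strong above that. Report the sugar concentration with each grade.
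6. Run curves on borderline or important isolates, reading anaerobically every 15 to 30 minutes. Try these at several concentrations from 0.2 to 2% before calling them weak, especially bifidobacteria on 2′-fucosyllactose, where too much substrate can lower the yield.

Commercial strips such as API 50 CH are better for conventional profiles of a modest number of isolates, but their colour scores are only roughly quantitative. Preloaded plates such as Biolog suit a broad substrate search when labour is scarcer than money, although the panels are fixed and a metabolic signal does not always mean growth.

Put plasticware in the chamber a day or two early, since it releases oxygen, and fill the outer wells with water to limit evaporation. For cloudy substrates, score the pH drop instead of OD.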